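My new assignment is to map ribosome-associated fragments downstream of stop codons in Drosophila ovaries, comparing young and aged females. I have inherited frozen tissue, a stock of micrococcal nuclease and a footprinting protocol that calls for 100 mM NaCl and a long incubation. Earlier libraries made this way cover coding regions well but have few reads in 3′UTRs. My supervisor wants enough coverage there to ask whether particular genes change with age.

A footprint library records whatever survives the nuclease and is recovered with ribosomes. Fragments from 3′UTRs hold up in salt but are cut away more easily than coding fragments, so the inherited low-salt, long digest could have erased them. My instinct would be to keep salt low to protect fragile complexes, but that probably works against me. High salt may shelter them by slowing the enzyme, though this is not established.

First, I will try 350 mM KCl, 5 mM magnesium and 5 mM calcium, with about 100 units for 40–60 minutes at room temperature. This can put as much as a fifth to a quarter of mRNA footprints in 3′UTRs. I will be giving up reading-frame information.

Second, and most important, I will titrate the enzyme on one divided lysate at both 100 and 350 mM KCl. Support for the salt effect is thin and other labs' findings vary, so I need to see it in ovaries myself.

Third, I will gauge digestion from sucrose gradients, fragment lengths and the proportion of 18S rRNA reads. If equally digested samples show no salt difference, enzyme activity probably accounts for it. Young and aged samples must then share one buffer and a matched extent of digestion.

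Fourth, I will divide 3′UTR reads by all mRNA reads. For each gene with at least 100 reads, I will plot that fraction against 3′UTR length divided by transcript length, because length alone can explain more than half the variation among genes.

Fifth, I will look for shorter fragments whose density fades gradually through later stop codons, which would argue against readthrough.

Finally, I will test their origin by purifying tagged ribosomes, searching peaks for binding-protein motifs, and adding foreign RNA before digestion to reveal binding after lysis. Even if they pass, I will call them ribosome-associated and make no claim of translation.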